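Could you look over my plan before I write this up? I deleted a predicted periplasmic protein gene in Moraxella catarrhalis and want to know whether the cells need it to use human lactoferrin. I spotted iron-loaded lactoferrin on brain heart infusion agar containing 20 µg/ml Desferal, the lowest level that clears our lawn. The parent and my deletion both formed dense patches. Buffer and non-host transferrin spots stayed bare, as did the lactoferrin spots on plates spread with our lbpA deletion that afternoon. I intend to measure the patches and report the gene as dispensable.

Your plan is sound, and you can keep your current plates.

A normal patch becomes misleading when cells can obtain iron at the spot without the receptor. That can happen at chelator levels that only just clear the lawn, particularly with transferrin, which probably releases some iron to other transporters. A gene needed by the receptor pathway would then look unnecessary. However, your lbpA deletion failed on the same protein in the same run while the parent grew well. The patches you see therefore depend on the lactoferrin receptor, and your new mutant still makes them.

Go ahead with the measurement:

1. Prepare five or six replicates, with the same three strains and control spots.
2. Resuspend each patch in 1 ml of buffered saline and read its OD600.
3. Report the deletion beside the parent and the lbpA strain, so that any partial defect is visible.

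If the readings agree with what you saw, state that the gene is not required for LbpA-dependent growth on lactoferrin under these conditions. That claim needs no additional chelator.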